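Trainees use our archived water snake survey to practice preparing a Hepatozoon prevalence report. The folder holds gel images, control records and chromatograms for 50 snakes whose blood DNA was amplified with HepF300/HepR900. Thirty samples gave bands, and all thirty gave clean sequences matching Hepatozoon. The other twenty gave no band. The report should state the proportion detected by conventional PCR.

These primers can hide Hepatozoon when Schellackia or Lankesterella takes over the reaction, so a read from either genus calls for an independent test. Here every product read as Hepatozoon. No snake is left unresolved, and ordinary scoring applies.

1. Confirm that positive controls amplified and blanks stayed empty, because failed or contaminated runs cannot be scored.

2. Mark the thirty sequenced snakes positive, since each read directly identifies the parasite.

3. Mark the other twenty as negative by this assay. A competing parasite that had taken over the reaction would have produced a band of its own.

4. Calculate 30/50, or 60%, and give the 95% Wilson interval of about 46% to 72% to show sampling uncertainty.

5. Name the tissue and primers, and label the result as detected by conventional PCR, because light infections can escape this assay.

6. Keep the conclusion to Hepatozoon, since these reads do not prove other parasites absent. File the report without further testing.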